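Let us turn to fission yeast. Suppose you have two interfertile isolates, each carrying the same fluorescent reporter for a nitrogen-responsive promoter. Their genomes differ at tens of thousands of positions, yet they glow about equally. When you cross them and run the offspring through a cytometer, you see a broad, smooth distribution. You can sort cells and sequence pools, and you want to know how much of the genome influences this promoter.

Your instinct is to sort right away. But picture a plus allele next to an equally strong minus allele. If only 4% of offspring recombine between them, each shows just 8% of its effect. Sort again and again, and you mostly amplify other, already visible signals. Go through three meioses, and that figure nearly doubles. You can see more loci, and you place them more precisely.

So your spare week goes to meiosis first. Mate the offspring at random and sporulate them, twice over, in large populations with no selection. Then take over a million haploids of one mating type and sort about 100,000 from each 5% tail, correcting for size. Re-sort only if time remains.

Sequence the pools and compute a G statistic on the allele counts, signed by the frequency difference. Smooth it, and call peaks and troughs against mock-sorted controls.

This advice comes from budding yeast, where labs report mixed success. Carry a single-meiosis population alongside, and see whether your additional peaks replicate.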